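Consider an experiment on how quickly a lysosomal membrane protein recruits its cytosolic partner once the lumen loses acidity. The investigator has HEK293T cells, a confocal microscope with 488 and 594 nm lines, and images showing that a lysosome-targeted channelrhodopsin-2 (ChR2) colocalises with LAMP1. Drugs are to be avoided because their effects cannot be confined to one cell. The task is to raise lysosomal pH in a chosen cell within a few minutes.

The appropriate tool is the chloride pump NpHR3.0. Although ChR2 conducts protons, opening it in HEK293T lysosomes lowers their pH over a minute or two. It raises pH only when V-ATPase is blocked. One unproven explanation is that cation efflux relieves the voltage opposing the pump, so that extra pumping outweighs the leak. Permeability alone therefore cannot predict the net effect.

Coexpress mCherry-tagged lysosomal NpHR3.0 with lysosomal pHluorin. Record a baseline with dim 488 nm light, then stimulate at 594 nm while continuing to image. Subtract background and divide by the prestimulation value to obtain F/F0. Progressive brightening over one to three minutes indicates rising pH.

Use the lowest laser power that gives a clear response while identically illuminated cells expressing only the tag and reporter stay flat. Confirm this direction before interpreting recruitment, since the evidence comes from one cell line. Calibrate before quoting pH units, and remember that voltage and other ions change alongside pH and could also influence binding.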